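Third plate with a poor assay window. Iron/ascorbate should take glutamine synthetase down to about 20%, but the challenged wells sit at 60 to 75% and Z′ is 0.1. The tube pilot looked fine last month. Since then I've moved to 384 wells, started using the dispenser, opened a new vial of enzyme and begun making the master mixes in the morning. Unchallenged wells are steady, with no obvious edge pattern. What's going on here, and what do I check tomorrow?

My best bet is that the morning master mixes are going off. Ferrous iron oxidises in air at neutral pH, and iron catalyses ascorbate oxidation, so a combined mix can be largely spent before it reaches the enzyme. That fits a weak challenge with steady controls. Make the two stocks separately just before use, with ferrous salt in about 1 to 10 mM HCl and ascorbate in water on ice. Add them separately, starting with iron and triggering the reaction with ascorbate.

Next I'd suspect the new vial. EDTA, citrate, glycerol or manganese in its formulation could alter the oxidation or protect the enzyme, as could a higher protein concentration. Look for ammonium sulfate too, since a stabilising salt can blunt a metal challenge, though it may not with this enzyme. Compare the datasheets, and if they differ, desalt into the pilot buffer just before the challenge, keeping the stock cold in its storage formulation.

The third candidate is delivery or mixing. Small additions mix poorly in 384 wells, and liquid left in the dispenser lines may be stale or diluted with rinse. Prime with fresh reagent immediately before dispensing, check the volume with dye, then shake and briefly spin the plate.

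Tomorrow, run a small comparison before committing another full plate. In tubes, test fresh reagents against a mix aged for your usual delay, using both the new enzyme and the old if any remains. Otherwise, use desalted new enzyme as the comparison. Alongside, put fresh reagents into 384 wells by hand and by dispenser, about eight wells each, with matched unchallenged controls. If only the aged mix fails, it's timing. If fresh reagents fail only with the untreated new enzyme, it's the vial. If hand additions work and dispensed ones don't, it's the dispenser.

If tubes work but both sets of wells fail, look at mixing and oxygen supply, since the reaction needs air. Try a smaller volume with shaking, then run a 15 to 120 minute time course and retitrate the iron in the plate to reach 20%. Keep the interval from challenge to readout identical across wells, and confirm Z′ is above 0.5 before resuming.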